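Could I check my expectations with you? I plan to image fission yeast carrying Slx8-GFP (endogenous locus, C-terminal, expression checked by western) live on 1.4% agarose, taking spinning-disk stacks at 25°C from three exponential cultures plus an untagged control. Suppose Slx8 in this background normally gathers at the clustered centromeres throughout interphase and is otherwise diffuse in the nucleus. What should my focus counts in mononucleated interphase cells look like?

Let's follow one cell from the flask to the objective. It is growing exponentially, most likely in G2, with its three centromeres held together beside the spindle pole body. That cluster is about the size of a diffraction-limited spot, so Slx8 gathered there should give us one dot at the nuclear edge over a diffuse glow.

Now we spin the cell down briefly and put it under a coverslip. Does it stay in the same state? On a pad made with water it would lose glucose abruptly, and during a long wait it could run short of oxygen or start to dry. Slx8 recognises SUMO conjugates, which respond to stress, so its distribution could shift. To change our usual count, though, that stress would have to strip Slx8 from centromeres or create new foci in most cells. On a pad made with growth medium at 25°C, fission yeast keeps growing and dividing, and centromere tethering is robust, so a few minutes there should change little.

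Next we illuminate the cell. A single stack gives it little time to respond, but an endogenous signal may be faint, and we could miss a dot through bleaching or incomplete coverage in z. That would turn some ones into zeros without creating a real second population. The untagged control will show us whether any apparent extra dots are autofluorescence.

So we should expect one focus per nucleus in most mononucleated interphase cells, near the nuclear periphery, with similar distributions across the three cultures. A minority will score zero, depending on contrast, and two or more should be uncommon, sometimes reflecting a cell entering mitosis. We should not expect three separate centromere dots, and untagged nuclei should have essentially none. We can go ahead with pads made in medium, stacks spanning the whole nucleus, and imaging within roughly 20 to 30 minutes of mounting.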